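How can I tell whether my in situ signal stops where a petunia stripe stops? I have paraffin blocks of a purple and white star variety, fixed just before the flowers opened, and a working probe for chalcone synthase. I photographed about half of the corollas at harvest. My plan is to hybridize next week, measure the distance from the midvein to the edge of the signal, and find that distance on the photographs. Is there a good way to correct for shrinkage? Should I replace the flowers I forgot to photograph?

**Best answer:** Photograph your sections before you take the wax off, because the stripe may still be visible in them. Anthocyanin is soluble, so people expect dehydration to remove it, but in snapdragon it can persist into wax sections and vanish only during dewaxing and later processing. If petunia behaves similarly, you can see colour and transcript in the same cells. No shrinkage factor will give you that from a picture of a curved corolla.

1. Keep all your blocks, including the unphotographed ones. Leave eosin out of any new batches, since it could hide the purple.
2. Cut across a stripe, mount and dry a trial section, and view it unstained in brightfield. Colour should sit in the epidermis, spare the white sectors and recur in adjacent sections.
3. If it does, photograph every section destined for the probe at one exposure and white balance. Take overviews and close-ups containing veins, and note slide position and orientation.
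4. Open the files and check them before anything enters xylene. You get no second chance.
5. Dewax and hybridize normally, including a sense probe to reveal leftover purple that might pass for signal.
6. Photograph the same fields and overlay them using veins and distinctive cells. Lining up the stripe edges would force the answer.
7. Mark the colour and signal edges independently, then count the epidermal cells between them in several flowers. Check the overlay against landmarks you did not fit, and call any gap smaller than that error unresolved.

The snapdragon evidence is only qualitative, so compare with fresh tissue before claiming accuracy of a few cells. Remember too that pigment can remain after its transcripts have gone. If your trial section is blank or smeared, use fresh photographs with landmarks you can find in the sections.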